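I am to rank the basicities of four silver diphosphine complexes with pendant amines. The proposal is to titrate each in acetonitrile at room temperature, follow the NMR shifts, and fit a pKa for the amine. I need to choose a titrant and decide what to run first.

Most people would reach for triflic acid. Yet in cold dichloromethane it protonates phosphorus and dislodges silver from one aminophosphine silver chloride complex, whereas HCl protonates nitrogen and leaves silver bound. My curves might therefore measure metal loss.

HCl's advantage may not carry over, and acetonitrile freezes near −45 °C. I'll first try 1 equiv in CD₂Cl₂ at −70 °C, warming only to −50 °C, and seek N–H plus new silver-split, proton-decoupled ³¹P signals. Then I'll test acidified acetonitrile samples, cooling to resolve coupling, and fit only complexes that keep their silver.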